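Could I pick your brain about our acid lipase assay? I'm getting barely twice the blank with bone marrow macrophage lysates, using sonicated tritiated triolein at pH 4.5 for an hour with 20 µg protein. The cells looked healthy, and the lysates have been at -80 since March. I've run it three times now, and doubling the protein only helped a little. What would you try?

My best bet is the substrate presentation. Triolein sonicated without phospholipid or detergent is poorly accessible to LAL, which would explain the weak response to extra protein. LAL also needs negatively charged phospholipid for full activity, so phosphatidylcholine (PC) alone can leave the signal low. I'd work through these in order:

1. Remake the emulsion. Dry the triolein with PC and negatively charged phosphatidylinositol (3:1 molar, 45 µM total), sonicate into acetate buffer until uniformly cloudy, and use it that day. Aim for about 0.3 mM triolein and 0.5 to 1 million dpm per tube, with 1 to 2% fatty acid free BSA.
2. Check the blank. If it exceeds roughly 0.5% of input counts, free oleate or triolein carryover may be hiding your signal. Spin the extractions well, and repurify the label by TLC if it stays high.
3. Try fresh lysate. LAL usually keeps at -80, but repeated thawing or detergents such as those in RIPA can cost you activity. Sonicate fresh cells on ice and clear at only 1,000 g.

One run should separate these. Test old lysate, fresh lysate and wild-type liver at 20 and 50 µg on the new emulsion, with and without 1 µM Lalistat 2. Weak liver activity points to the assay, while a failure confined to the old lysate points to its preparation or storage.

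If the window stays narrow, switch to 4-methylumbelliferyl palmitate with the same inhibitor control, which needs only a few micrograms of protein.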